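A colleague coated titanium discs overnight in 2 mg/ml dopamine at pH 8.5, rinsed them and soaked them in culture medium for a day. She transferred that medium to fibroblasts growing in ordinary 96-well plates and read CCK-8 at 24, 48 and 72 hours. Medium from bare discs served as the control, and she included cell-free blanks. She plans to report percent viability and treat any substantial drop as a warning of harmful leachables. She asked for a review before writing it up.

These fibroblasts received only the soaking medium and never touched a disc. Cells growing directly on a substantial polydopamine coating can attach better but divide more slowly, so their signal falls below the control over 24–72 hours without toxicity. Reports on that effect are mixed, and it would need checking by cell counts if she later seeded the discs. It requires contact, however, so her plan stands. She should subtract the blanks, divide by the same-day control, multiply by 100 and follow up any substantial drop as possible harm from the extract.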